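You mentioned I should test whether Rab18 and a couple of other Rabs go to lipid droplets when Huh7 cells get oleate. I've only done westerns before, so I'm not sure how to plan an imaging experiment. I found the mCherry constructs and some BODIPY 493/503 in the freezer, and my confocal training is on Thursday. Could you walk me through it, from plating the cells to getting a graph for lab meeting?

Transfect, add oleate overnight, fix, and score mCherry rings around green droplets. Fixed slides keep for several days, so aim to have them ready before Thursday.

1. On day one, seed about 40,000 Huh7 cells per well on sterile #1.5 coverslips in a 24-well plate. Allow duplicates for each Rab and mCherry alone, with and without oleate.
2. On day two, transfect about 250 ng of plasmid per well, following your reagent's instructions. Rab18 is your expected positive and mCherry alone your negative.
3. On day three, add 200 µM oleate complexed to BSA for 16 hours. Give controls matching fatty-acid-free BSA.
4. On day four, fix in 4% paraformaldehyde for 15 minutes in the fume hood and wash with PBS. Avoid methanol and detergents, which disrupt droplets.
5. Stain with BODIPY and DAPI, each at 1 µg/mL, for 15 minutes in the dark. Wash, mount cells down in nonhardening medium, seal and refrigerate.
6. At training, ask for a 63x oil objective and sequential 405, 488 and 561 nm scans. Capture red before green, since illuminated BODIPY can develop red fluorescence. Bring an untransfected, stained coverslip to check this.
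7. Image about 20 cells per condition through the droplets' middles, keeping settings fixed and avoiding saturation. Choose modestly red cells, because overexpressed Rabs mislocalize.
8. Open the images in Fiji, which is free, with filenames disguised by a colleague. Use the multipoint tool to count the percentage of droplets with a red ring in each cell. Expect little yellow overlap, because Rabs coat the surface while BODIPY fills the core.
9. Plot one dot per cell, grouped by construct and treatment, beside example images. Call it preliminary until you have three independent experiments.

If droplets are too small to show rings, try 400 µM oleate for 24 hours. If Thursday is too close, train on untransfected cells given oleate overnight.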